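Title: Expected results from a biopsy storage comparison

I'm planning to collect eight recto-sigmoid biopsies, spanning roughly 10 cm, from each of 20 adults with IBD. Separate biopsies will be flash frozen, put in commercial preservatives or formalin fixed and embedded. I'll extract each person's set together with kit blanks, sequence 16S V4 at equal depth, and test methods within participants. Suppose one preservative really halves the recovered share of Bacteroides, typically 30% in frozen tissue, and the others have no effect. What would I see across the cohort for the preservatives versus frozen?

Comparing methods within participants removes the largest source of variation, which is the difference between people. What remains is the preservation effect plus the variation between separate biopsies and their processing.

Could sampling across 10 cm imitate or hide a preservation effect? Mucosal communities over such a short stretch of recto-sigmoid are usually much more alike than communities from different people, although individual biopsies differ, particularly where inflammation is patchy. To create a false halving, position would have to shift Bacteroides by about 15 percentage points in a consistent direction across participants, and also line up with one preservative. A gradient that steep and consistent is implausible over this distance. Local patchiness will instead add scatter to the pairs, which largely averages out across 20 people.

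The effect you propose is large against that scatter. If the paired differences have a standard deviation of roughly 8–10 percentage points, as an illustrative estimate, the standard error of their mean is about 2 points. A 15-point fall is around seven standard errors, enough to survive correction for several comparisons. Participants who carry little Bacteroides will show little absolute change.

Because the data are proportions, the lost share must reappear elsewhere. The other taxa together will rise from 70% to 85%, or about 1.2-fold each if they are otherwise unaffected. Overall profiles should still tend to group by person.

**Across the cohort, you would see Bacteroides fall from about 30% in frozen tissue to about 15% in the affected preservative**, with a decrease in most participants and a clearly significant paired difference. The other preservatives would stay near 30%, with individual differences scattered in both directions around zero.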